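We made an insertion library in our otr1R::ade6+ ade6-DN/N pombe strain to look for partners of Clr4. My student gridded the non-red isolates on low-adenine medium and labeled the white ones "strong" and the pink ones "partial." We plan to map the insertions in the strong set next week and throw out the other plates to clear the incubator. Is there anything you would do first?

Keep the "partial" plates, since they are the likelier source of Clr4 partners. In ade6-DN/N cells, losing Clr4 entirely gives pink colonies. The familiar near-white appearance belongs to ade6-m210 strains. Your "strong" isolates may have disrupted chaperones, transcription or pigment production while retaining heterochromatin.

Have your student regrid everything with the parent and clr4∆ in your exact reporter background, incubate for four days at 30 °C, and map the isolates whose color matches clr4∆. Findings elsewhere are mixed, so confirm on that grid that your clr4∆ really is pink.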